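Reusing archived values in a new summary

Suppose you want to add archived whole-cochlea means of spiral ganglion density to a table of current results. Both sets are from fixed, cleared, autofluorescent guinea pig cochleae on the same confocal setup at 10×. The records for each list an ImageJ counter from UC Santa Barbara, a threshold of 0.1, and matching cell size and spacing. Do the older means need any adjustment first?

Enter the archived means unchanged. They need neither conversion nor recounting.

Old counts do cause trouble when they come from the ImageJ website's download of the ITCN counter, which displays no threshold setting. In this kind of tissue, that program finds about 1.6 times as many neurons as a human observer, on average. Placing its output beside counts from the Santa Barbara program can suggest a biological difference where only the software differs. For that reason, a record saying just "ITCN" would have to be traced to a version and threshold before use.

Your records already settle the matter. Both sets come from the Santa Barbara program at 0.1, which gives whole-cochlea averages close to manual ones. The rough multiplier of 0.63 that can be tried on inflated means is meant to approximate the result at this very setting. Applying it here would push sound values down by more than a third.

Combine the two sets as planned, and give their shared version and threshold in the table legend.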